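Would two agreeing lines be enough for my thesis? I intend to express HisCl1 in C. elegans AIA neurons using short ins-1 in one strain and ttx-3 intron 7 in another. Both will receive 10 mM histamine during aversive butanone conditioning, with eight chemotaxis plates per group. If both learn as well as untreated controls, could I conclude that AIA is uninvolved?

Best answer: Both strains remove the same single component and report only the eventual outcome. If a parallel pathway can maintain that outcome, they will agree because they share a blind spot. Think of the Alix fragment that binds the protein Gag through two contacts: break one, and the proteins still purify together, however often you repeat the test.

Your equivalent of the surviving contact is probably other neurons, though incomplete silencing could also preserve learning. You could report only that these drivers produced no defect. Calling AIA uninvolved would be a false negative.

Expect both your lines to learn, whereas a gcy-28d line covering AIA and additional neurons loses nearly all learning on histamine. Add that line and confirm its expression pattern. Then knock down its HisCl1 in AIA, injecting equal concentrations of sense and antisense plasmids with the long ins-1 promoter. Check selectivity by targeting GFP, remembering that faintly labelled ASI may also be affected. If learning recovers on histamine, write that AIA contributes, probably redundantly with other neurons.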